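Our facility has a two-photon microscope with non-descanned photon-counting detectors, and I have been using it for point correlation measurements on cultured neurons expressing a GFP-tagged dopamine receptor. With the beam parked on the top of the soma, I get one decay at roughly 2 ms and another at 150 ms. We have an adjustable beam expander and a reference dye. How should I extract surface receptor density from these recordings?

Two-photon excitation still reaches far deeper than the membrane is thick. Your 2 ms decay could therefore be receptor moving on intracellular membranes, even with every GFP attached. Absorbing it into a blinking term would inflate your density.

Fit a sum of slow 2D diffusion, weighted 1 − f, and fast 3D diffusion, weighted f. Multiply by a photophysics factor initialized at 5–10 µs, and fix the focal shape from your dye.

Above all, vary the observation volume. You have no pinhole, so narrow the beam to underfill the objective, recalibrate, and keep peak intensity similar while watching for bleaching. Diffusion will slow in the enlarged spot. If the 2 ms time is unchanged, treat it as photophysics. Also focus slightly into the soma, which should raise f. These checks matter because the interpretation rests on confocal work with other receptors.

If it holds, estimate density as (1 − f)N divided by the calibrated effective area, where N is the fitted particle number. This assumes equal brightness in both pools.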